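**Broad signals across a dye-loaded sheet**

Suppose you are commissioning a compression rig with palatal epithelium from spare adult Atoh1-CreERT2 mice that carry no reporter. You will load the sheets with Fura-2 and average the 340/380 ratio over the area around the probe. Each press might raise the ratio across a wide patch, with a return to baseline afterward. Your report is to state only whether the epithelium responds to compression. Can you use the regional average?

**When this pattern is a problem.** A broad signal causes trouble if it is presented as Merkel cell activity. Other oral epithelial cells respond to compression with calcium waves, and their Fura-2 signals are two to three times the size of those in Merkel cells. Adding Rosa26-GCaMP6f to this driver would not sort them out, because that combination labels mainly non-Merkel cells in adult palate. A claim about Merkel cells would need VGLUT3-Cre labeling, a keratin 8 check and measurements from single cells.

**What applies here.** Your report concerns the epithelium as a whole and assigns the response to no cell type. Every responding epithelial cell is therefore a legitimate part of the signal. The cells behind the waves are likely to be keratinocytes, but your conclusion would hold whatever they turned out to be. The Cre allele has no role in selecting what you measure.

**Action.** Keep the mice and the regional average. Subtract background at each wavelength, calculate the ratio, and compare its value during compression with the preceding baseline. Report a reproducible rise as an epithelial calcium response to compression.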